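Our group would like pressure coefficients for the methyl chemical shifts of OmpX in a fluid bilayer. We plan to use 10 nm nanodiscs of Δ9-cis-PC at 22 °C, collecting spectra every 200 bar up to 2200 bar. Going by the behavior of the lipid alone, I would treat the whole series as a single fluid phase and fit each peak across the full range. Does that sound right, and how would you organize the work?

Yes, treat the whole series as fluid. Borrowing phase behavior from the lipid alone causes trouble when the lipid gels within the experimental range and an embedded protein moves that transition, as OmpX does in DMPC. Your discs are made of the unsaturated analog, Δ9-cis-PC, which has no transition from 15 to 35 °C at pressures up to 2500 bar, with or without OmpX. All of your conditions lie inside that window.

Hold the sample at 22 °C and collect the spectra at your planned spacing, letting it equilibrate after each increase. Use the same referencing and processing throughout, and follow each assigned methyl peak from one pressure to the next. A gradual decline in the lipid signals is no reason to divide the series.

Plot each chemical shift against pressure and fit the full range, adding a quadratic term where the curvature calls for one. Report the fitted coefficients as the pressure response of OmpX in fluid Δ9-cis-PC discs.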